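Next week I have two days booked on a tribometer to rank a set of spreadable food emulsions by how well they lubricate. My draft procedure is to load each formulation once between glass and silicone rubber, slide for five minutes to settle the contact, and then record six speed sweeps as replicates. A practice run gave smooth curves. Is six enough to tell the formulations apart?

Spend the time on reloading, because each loading gives you only one sweep that starts with unrubbed product. Your settling step may fuse droplets into a fat layer before recording begins. All six sweeps could then read low, by an amount that differs among formulations.

Remove that step. Take a new aliquot for each replicate, rest it for a fixed time, and sweep from slow to fast three times. Calculate a mean and standard deviation across aliquots for each sweep number. Rank the products using the first-sweep means, at the boundary peak and at speeds you specify in advance.

The other two means show how well each emulsion withstands shear. Quantify this per aliquot as (μ₁ − μ₃)/μ₁, using peak friction in sweeps one and three. Look also for a narrowing peak, or a dip in the unsmoothed first sweep.

Evidence for the fat layer is indirect, so reserve time to test a stable Newtonian oil on unused rubber. Should it drift like your samples, condition and clean the surfaces before adding food.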